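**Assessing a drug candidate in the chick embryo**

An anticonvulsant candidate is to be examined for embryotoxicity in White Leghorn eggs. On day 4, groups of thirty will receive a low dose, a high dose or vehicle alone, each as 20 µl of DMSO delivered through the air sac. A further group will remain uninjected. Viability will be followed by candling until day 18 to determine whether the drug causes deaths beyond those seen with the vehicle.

Lay each egg on its side as soon as it has been injected and sealed, before handling the next. Practical experience shows that early embryos dosed in this way die more often if the egg stays upright, even for a few minutes. Filling a whole tray, or allowing the dose to soak in, imposes exactly that wait. It endangers the controls, and a group that waits longer can appear to have been poisoned.

The full procedure has six steps.

1. Incubate the eggs horizontally, with turning, until day 4.
2. Candle them, mark the air sac and allocate healthy embryos to groups at random.
3. Make ready the solutions, melted paraffin wax and a horizontal rack.
4. Take one egg, hold it blunt end up, disinfect and pierce the shell, and deposit 20 µl on the inner shell membrane.
5. Close the hole with wax and lay the egg flat at once. Then take the next.
6. Return the eggs to horizontal incubation with turning, and candle blind to day 18.

About nine in ten initially healthy embryos survive this routine in the absence of a toxic compound. That figure reflects working use and does not establish the size of the benefit or a safe delay. The reason posture matters is also unresolved, so changing the solvent is no dependable alternative.

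Where a protocol demands a standing period, check it first. Randomise about 20 DMSO-injected eggs to lie flat immediately and 20 to stand for the longest intended wait, include flat uninjected eggs, and candle blind to the endpoint. Clearly greater losses in the standing group mean that the wait must go, although they do not reveal the cause. If both injected groups fare badly, check volume and technique, or incubation if uninjected embryos also die, and repeat. Good survival throughout still allows a modest penalty, so keep any wait short and equal across groups.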